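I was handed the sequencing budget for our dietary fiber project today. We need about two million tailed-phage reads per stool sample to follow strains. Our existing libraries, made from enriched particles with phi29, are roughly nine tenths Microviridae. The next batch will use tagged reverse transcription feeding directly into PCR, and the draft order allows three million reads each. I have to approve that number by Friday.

That order assumes Microviridae will recede once phi29 goes, and I can't count on it. Their single-stranded DNA is a template for reverse transcriptase, and unremoved primer can probably finish the tagging during PCR, even with no second-strand step. If their share holds, I need at least 2 million / 0.1 = 20 million reads each, and more if it climbs. Persistence wouldn't prove true abundance either, since both preparations might inflate it. Reports from other groups conflict, so I'll sequence a few extracts shallowly and divide my target by their measured tailed-phage fraction.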